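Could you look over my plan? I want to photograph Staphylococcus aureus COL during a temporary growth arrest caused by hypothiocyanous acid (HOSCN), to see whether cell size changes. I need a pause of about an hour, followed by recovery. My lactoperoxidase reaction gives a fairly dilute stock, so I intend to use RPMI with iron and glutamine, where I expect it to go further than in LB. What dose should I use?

COL is more sensitive to HOSCN in LB than in supplemented RPMI, even though rich broth looks more likely to quench it. In LB, expect a pause of about one hour at 135 µM and two hours at 250 µM. In RPMI, even 250 µM does little, so your stock may never reach a useful dose. Switch to LB, then titrate.

Make fresh HOSCN, filter out the enzyme, and quantify it with 2-nitro-5-thiobenzoate. Grow three independent cultures to OD540 0.5, keeping density constant because cells detoxify the oxidant. Split them and add 0, 95, 135, 175, or 250 µM, matching volumes with buffer. Follow OD for four hours and select a pause that outlasts your imaging, probably near 175 µM. Confirm that viable counts at imaging have not dropped below pretreatment counts, since regrowth can conceal killing.

The medium effect is unexplained, and the evidence covers only COL. If RPMI matters to your question, first try your highest dose in both media using one batch.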